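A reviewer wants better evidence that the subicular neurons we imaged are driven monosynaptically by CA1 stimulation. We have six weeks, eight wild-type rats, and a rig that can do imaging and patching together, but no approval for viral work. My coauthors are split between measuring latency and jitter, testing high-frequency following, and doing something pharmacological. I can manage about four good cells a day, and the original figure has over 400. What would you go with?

I'd patch a sample of imaged responders and combine all three tests, with latency and jitter as the main evidence and high divalents as the pharmacology. None is decisive alone. Eight rats gives you about 30 cells at best, so aim for 20 to 25.

1. Identify responders with the original stimulus settings, and sample across response sizes and distances. Use the first rat as a pilot.

2. Record 30 to 50 EPSCs at −70 mV and 0.1 Hz. Look for latencies of roughly 2 to 5 ms that change little with intensity, and jitter below about 0.5 ms.

3. Give ten pulses at 20 and 50 Hz. Consistent latency with few failures supports direct input.

4. In one cell per slice, apply 4 mM calcium and 4 mM magnesium to suppress polysynaptic recruitment. The early EPSC should persist.

5. Finish with NBQX and APV while imaging. Surviving responses indicate direct or antidromic activation.

Record cell-attached before breaking in, to check that spike timing fits the early EPSC, since a directly connected cell can still fire through recurrent input. Skip TTX with 4-AP, which requires optogenetic terminal stimulation.

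Report the fraction meeting predefined criteria, with a confidence interval and results by rat. Describe the original 400 as responsive to CA1 stimulation, reserving "monosynaptic" for the tested sample.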